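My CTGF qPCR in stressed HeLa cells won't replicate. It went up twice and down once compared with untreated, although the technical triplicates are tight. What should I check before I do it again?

Check cell density first. Tight triplicates only vouch for your pipetting, and CTGF follows YAP activity, which varies considerably between cultures. Compare untreated delta Ct values across your three runs. If the odd run started high, suspect the first two causes below.

1. Confluence may have differed. Sparse cells already express plenty of CTGF, leaving little room for induction. Seed counted cells, about 200,000 per well in a six-well plate, and treat after a fixed interval.

2. Handling may have shifted the control. Fresh serum strongly induces CTGF within an hour. Avoid feeding on the day, keep one serum lot, and harvest mock-treated controls alongside.

3. Dose or timing may have drifted. Stress can push YAP either way depending on strength and duration. Try three doses at 1, 2, 4 and 8 hours, then choose a condition where the response is stable.

4. Your reference gene may respond to stress. If its raw Ct shifts by more than about half a cycle at equal RNA input, test alternatives such as TBP and RPLP0.

Before growing anything, run CYR61 and ANKRD1 on your existing cDNA. If they track CTGF against stable references, the variation arose in the cultures. If three standardized repeats still scatter around baseline while a serum pulse on starved cells works, your stress probably has little effect on CTGF.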